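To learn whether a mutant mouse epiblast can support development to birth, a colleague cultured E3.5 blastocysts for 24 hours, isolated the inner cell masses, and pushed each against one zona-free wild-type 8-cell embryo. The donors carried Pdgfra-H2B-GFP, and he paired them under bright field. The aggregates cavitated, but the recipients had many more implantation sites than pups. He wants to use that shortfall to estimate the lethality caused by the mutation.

The shortfall cannot yet be attributed to the mutation. These late inner cell masses have an epiblast face and a primitive endoderm face, and he did not control which touched the host. Endoderm left facing outward stays on the surface in place of trophectoderm. Such embryos cavitate and implant but fail before term, even with healthy donors.

He should repeat the experiment with mutant and wild-type donors in parallel. In M2 with 300 µg/ml phytohaemagglutinin, he should keep the partners apart, turn the GFP-positive endoderm towards the blastomeres under fluorescence, and nudge them together. He should then rinse in M2, recheck orientation in KSOM under oil, and transfer after about 24 hours, rejecting embryos with surface GFP. A pilot batch of each genotype, stained for CDX2 at 48 hours, should show continuous trophectoderm around all donor cells.

Only then should he compare births and donor contribution between genotypes. The wild-type group is essential, because even correctly oriented aggregates often fail to yield a pup.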